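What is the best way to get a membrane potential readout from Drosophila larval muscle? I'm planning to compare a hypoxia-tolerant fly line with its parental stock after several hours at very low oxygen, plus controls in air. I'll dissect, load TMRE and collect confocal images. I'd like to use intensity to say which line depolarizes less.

Check for stained puncta before trusting intensity. They occur in C. elegans stained during severe hypoxia, where nearly all those in muscle coincide with mitochondrial protein aggregates. Flies and staining afterward are beyond what's established, so count blind in all your groups. If puncta are rare, proceed normally. Otherwise compare lines with and without them, using shared settings, since they may or may not report potential. If the verdict shifts, uncouple hypoxic preparations with FCCP, confirming that ordinary mitochondria lose signal. Lasting puncta favor exclusion. Disappearing puncta may be real signal, so present both analyses without declaring a winner.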